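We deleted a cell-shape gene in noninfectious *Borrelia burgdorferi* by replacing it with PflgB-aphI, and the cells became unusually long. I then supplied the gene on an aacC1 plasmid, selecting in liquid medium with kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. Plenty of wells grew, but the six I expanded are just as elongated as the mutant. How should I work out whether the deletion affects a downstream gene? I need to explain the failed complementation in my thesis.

First establish that those cultures received the plasmid. Your deletion cassette can roughly quadruple the gentamicin concentration needed to stop growth, to around 80 µg/mL, so all six could be untransformed mutant. Run a twofold gentamicin series on the deletion strain itself, because its threshold may differ. Then passage the candidates beside it at a dose that inhibits it, using at least 80 µg/mL with your usual kanamycin, and check survivors for the plasmid by PCR. If none survive, transform again at that dose. Investigate downstream effects only if verified transformants remain long.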